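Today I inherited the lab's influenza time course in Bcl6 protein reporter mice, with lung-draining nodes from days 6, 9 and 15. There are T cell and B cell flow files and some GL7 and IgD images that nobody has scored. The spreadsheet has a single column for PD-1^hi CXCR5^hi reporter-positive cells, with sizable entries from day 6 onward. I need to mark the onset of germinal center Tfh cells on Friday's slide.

That column cannot give me the onset. Cells reach this gate ahead of germinal centers, with Bcl6 resembling that of intermediate PD-1+ CXCR5+ cells, and the gate gets far brighter once germinal centers mature. I will lock the boundaries and export mean reporter intensity for naive, intermediate and high cells. Then I will count germinal center B cells and score GL7+ IgD-negative patches. My arrow goes on the earliest day with both germinal centers and Bcl6 clearly above intermediate. Other labs' findings are mixed, so I must check that our mice show this rise.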